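Can a piece of cotton change a protein measurement? Use it to collect fish mucus, and both an antibody and a complement protein read low, probably because the fibres keep some. The fish seems to have less immune protein than it really does.

Now take the beads used to test inhibitors of protein binding. Certain synthetic inhibitors stick to those beads and appear ineffective, although they work in solution. In each case, the equipment has joined in the chemistry.

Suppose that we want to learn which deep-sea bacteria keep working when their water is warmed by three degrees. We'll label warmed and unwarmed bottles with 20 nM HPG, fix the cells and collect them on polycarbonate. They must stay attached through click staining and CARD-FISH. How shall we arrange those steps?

Attachment calls for another solid, and solids rich in surface tend to collect solutes. Our cotton is agarose, and our solute is dye. This time, though, we observe the solid, so anything kept adds light. Embed first and background roughly doubles, possibly from retained dye. Dim cells disappear, and we may wrongly declare them inactive.

So click the bare filter, wash three times, dry, and embed afterwards for hybridisation. Two further improvements you simply have to know. Picolyl azide, at 5–10 µM, reveals about twice as many active cells as standard azide. Transfer to a 3% gelatine-coated slide cuts background about threefold. Try the full sequence on spare wedges, checking that cells and signal remain.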